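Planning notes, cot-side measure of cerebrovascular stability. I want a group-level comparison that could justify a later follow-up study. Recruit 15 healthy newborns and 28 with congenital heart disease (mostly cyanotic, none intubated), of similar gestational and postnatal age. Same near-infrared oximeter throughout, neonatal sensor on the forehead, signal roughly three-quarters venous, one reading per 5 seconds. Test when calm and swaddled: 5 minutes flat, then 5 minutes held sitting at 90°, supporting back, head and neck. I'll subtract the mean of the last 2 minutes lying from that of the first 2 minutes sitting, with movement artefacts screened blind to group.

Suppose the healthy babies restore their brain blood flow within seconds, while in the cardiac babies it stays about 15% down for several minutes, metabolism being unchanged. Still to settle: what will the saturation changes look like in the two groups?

On sitting, a baby's brain experiences a small fall in perfusion pressure. If flow recovers within seconds, oxygen extraction barely changes over two minutes. If flow stays 15% down, the arteriovenous difference must widen by about 18%. From a rough starting difference of 25 to 35 points, venous saturation falls 4 to 6 points, and the sensor sees three-quarters of that. Blood crosses the brain in seconds, so most of the window captures this state. Cyanotic babies start lower but should generally have enough extraction reserve.

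Sitting could also alter arterial saturation through breathing or shunting. Mimicking or cancelling the effect would require a sustained group difference of about 3 points, which is unlikely in calm babies with supported airways. Right-hand pulse oximetry would confirm this.

Venous blood also drains from the raised head, making the signal slightly more arterial. A shift from 75% to 73% venous adds only about 0.6 points, and should affect both groups similarly.

The healthy group should therefore show a change near zero, perhaps after a brief dip. The cardiac group should fall over tens of seconds and stay down, giving a sitting-minus-lying difference of roughly −3 to −4 percentage points.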